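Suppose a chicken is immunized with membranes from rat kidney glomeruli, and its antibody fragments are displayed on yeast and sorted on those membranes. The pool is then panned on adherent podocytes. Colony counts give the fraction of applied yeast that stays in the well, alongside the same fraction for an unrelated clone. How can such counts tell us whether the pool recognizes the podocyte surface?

A cultured monolayer offers yeast two things to hold: cells and the matrix they deposit. Glomerular membranes can carry matrix too, so the sorted pool may contain binders to each.

Roughly, then, monolayer recovery is S + M + B, the contributions of surface binding, matrix binding and background. The unrelated clone estimates only B, so beating it cannot separate S from M.

Removing the cells leaves approximately M + B. The informative ratio is therefore (S + M + B)/(M + B), which rises well above one when surface binding dominates. Collagen alone would capture only part of M, so the comparison requires podocyte cultures decellularized without enzymes.

That same substrate can remove the unwanted clones. From round one onward, rock yeast on it for two hours at 4°C, transfer unbound yeast to live podocytes for two more, wash, and regrow the cell-bound fraction. Calculate recovered divided by applied for each plate. Repeat until cell recovery greatly exceeds matrix recovery and clearly beats the unrelated clone.

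This model is approximate and direct evidence is sparse, so verify individual clones on both surfaces.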